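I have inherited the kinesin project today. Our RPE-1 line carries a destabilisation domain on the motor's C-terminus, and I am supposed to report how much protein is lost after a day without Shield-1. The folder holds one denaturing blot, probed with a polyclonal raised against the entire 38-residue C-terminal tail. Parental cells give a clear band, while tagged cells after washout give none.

The tag sits directly on the end this serum recognises. If binding needs the free carboxyl terminus, even a polyclonal could miss the denatured fusion entirely, with all 38 residues present. How often that happens is unknown, but my empty lane proves nothing yet. I will run parental and tagged cells with and without Shield-1, probing duplicates with the serum and a motor-domain antibody. Only an antibody showing the correctly enlarged band with Shield-1 qualifies. From its linear, loading-normalised signals, I will calculate depletion as 1 − (washout / stabilised).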